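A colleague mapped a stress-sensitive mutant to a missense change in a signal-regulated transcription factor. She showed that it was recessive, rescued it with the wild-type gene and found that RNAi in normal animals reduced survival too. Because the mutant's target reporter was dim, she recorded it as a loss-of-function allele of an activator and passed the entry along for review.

The entry is premature. A repressor-activator switch jammed in its repressing state can pass all three checks, because normal protein can mask it and losing the factor also impairs survival. She should knock down the gene in the mutant itself, with wild-type and empty-vector controls, and confirm depletion. A brighter reporter would show that the mutant protein actively causes the defect, even if survival remains poor. She should then infer normal function from target expression in nulls, both unstimulated and stimulated. Meanwhile, the entry should read "recessive missense allele."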